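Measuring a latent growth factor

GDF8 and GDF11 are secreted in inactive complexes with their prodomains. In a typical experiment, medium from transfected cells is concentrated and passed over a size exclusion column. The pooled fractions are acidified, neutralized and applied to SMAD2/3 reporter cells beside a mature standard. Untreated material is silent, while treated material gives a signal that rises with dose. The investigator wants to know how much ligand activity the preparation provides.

Count only activity blocked by the selective antagonist GASP1. Host contaminants, possibly latent TGFβ, can also be silent before acid and dose-dependent afterward, inflating a direct reading.

Assay non-saturating dilutions with and without 100 nM GASP1, confirming that it silences a comparable dose of the matching standard. Convert both responses to concentrations, subtract the GASP1-resistant value, and multiply by the dilution factor. The resistant activity should resemble that of identically purified, acid-treated empty-vector medium. Confirm without acid on reporter cells expressing the activating protease TLL2. This background is little studied, so measure it in every preparation.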